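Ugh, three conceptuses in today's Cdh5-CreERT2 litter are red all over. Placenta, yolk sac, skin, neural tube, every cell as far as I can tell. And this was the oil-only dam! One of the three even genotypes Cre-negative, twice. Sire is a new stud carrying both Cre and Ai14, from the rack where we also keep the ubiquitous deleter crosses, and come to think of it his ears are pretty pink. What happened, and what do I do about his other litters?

Your stud is almost certainly passing on an Ai14 allele that has already lost its stop cassette, probably through a deleter cross in his ancestry. That allele makes every cell red without Cre or tamoxifen, which explains the oil-only dam, the Cre-negative conceptus and his pink ears. He may also carry the deleter itself, since generic Cre PCR can't distinguish it from Cdh5-CreERT2. Leaky CreERT2 in his germline is less likely, as it wouldn't turn his ears pink.

1. Take him out of breeding and check an ear punch for fluorescence beside one from a known good Ai14 mouse. Uniform red confirms body-wide recombination. If it isn't uniformly red, suspect mosaic or germline recombination, and retire him anyway.
2. Run driver-specific PCRs for Cdh5-CreERT2 and the deleter, plus one spanning the stop cassette, on him and the three conceptuses. Routine Ai14 genotyping usually won't reveal excision. If he carries a floxed gene, test for its deleted allele too.
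3. Put his other litters on hold and screen ear punches or stored tissue. Exclude all globally red animals from experiments and breeding. If he has one Ai14 copy and it is recombined, none of his offspring received a working reporter from him.
4. Keep data from the remaining offspring only if they have the correct driver status, no deleter and, where labeling matters, an intact reporter, for example from the dam. If he carries only the deleter, none of his litters is an inducible endothelial experiment. Hold off dosing his pregnant mates until you know.
5. Check his parents, siblings and cage records, along with any offspring already breeding.

Replace him with a verified male, from fresh stock if his relatives are affected, and repeat the oil-only control. From now on, put every new breeder's ear punch under the fluorescence scope before digesting it, which catches this in seconds.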